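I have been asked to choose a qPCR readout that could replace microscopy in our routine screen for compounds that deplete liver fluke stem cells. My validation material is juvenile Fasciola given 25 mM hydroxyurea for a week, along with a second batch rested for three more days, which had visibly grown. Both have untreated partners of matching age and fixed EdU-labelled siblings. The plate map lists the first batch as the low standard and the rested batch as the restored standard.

I should provisionally relabel both as low standards. Three days' rest after that dose can restore growth without restoring proliferation. If I rewarded assays for reading high in the rested batch, I might choose a reporter of growth and reject the stem cell reporter we need. I'll divide each signal by its untreated partner and favour transcripts that remain reduced with nanos. Since this expectation rests on sparse cell-count evidence, I'll count the siblings' labelled nuclei too. A restored standard must come from a regimen that demonstrably brings EdU incorporation back.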